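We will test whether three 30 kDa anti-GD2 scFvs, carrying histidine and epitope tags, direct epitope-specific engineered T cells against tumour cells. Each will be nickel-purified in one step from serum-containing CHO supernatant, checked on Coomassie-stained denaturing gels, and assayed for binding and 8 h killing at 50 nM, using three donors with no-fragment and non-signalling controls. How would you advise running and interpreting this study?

I'd start with what comes off the nickel. Medium with 10% serum contains roughly 4 mg/mL protein, against perhaps 1–10 µg/mL scFv, so even slight carryover will give extra bands. Larger bands on a reducing, denaturing gel are therefore most likely bovine proteins, which an anti-tag blot would confirm. They shouldn't redirect T cells, but they would inflate a total-protein measurement, so I'd quantify the scFv band against standards.

Could dimers or aggregates carry the activity? The gel would miss noncovalent ones, and a 5% dimer fraction would supply about 1 nM, enough to contribute through avidity. But monomers already act as a multivalent array between abundant GD2 and the T-cell receptors, so killing shouldn't require oligomers. Any contribution would still be scFv-directed killing. I'd need size-exclusion fractions only to claim monomer affinity or potency.

Does anything run out? At 50 nM, or 1.5 µg/mL, a 200 µL well holds about 6 × 10¹² molecules, against roughly 10¹⁰–10¹¹ GD2 sites on 10,000 targets. Depletion is negligible, and binding takes minutes against eight hours of killing. The response may well plateau, however, hiding differences between constructs.

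I'd go ahead, removing imidazole by dialysis, dosing by actual scFv content, and including GD2-negative targets and a mock-purified eluate. Binding plus killing that requires both fragment and signalling receptor would show that a construct redirects the cells, which I'd expect for those that bind well. I'd titrate before ranking the three.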